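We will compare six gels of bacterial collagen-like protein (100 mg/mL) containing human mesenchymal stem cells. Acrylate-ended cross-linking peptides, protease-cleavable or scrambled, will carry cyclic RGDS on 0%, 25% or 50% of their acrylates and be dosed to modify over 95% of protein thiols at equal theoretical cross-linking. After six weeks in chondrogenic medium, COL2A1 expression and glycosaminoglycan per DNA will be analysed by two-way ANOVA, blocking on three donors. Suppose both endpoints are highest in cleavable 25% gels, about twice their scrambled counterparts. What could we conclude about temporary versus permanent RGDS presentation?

The obvious reading is that a moderate amount of RGDS helps cells early, and that shedding it later favours cartilage formation more than keeping it does.

Stiffness could undo that reading, since it also influences differentiation. To explain the doubling, however, it would have to differ between the two 25% gels. These have the same protein concentration, linker composition, RGDS loading and theoretical cross-linking, so their starting stiffness should be similar. Any loss of bridging caused by attaching RGDS affects both.

They may diverge later, because cleavage loosens the network as well as releasing RGDS. The 0% pair measures what that loosening does by itself. We will therefore analyse log-transformed endpoints and use the linker-by-RGDS interaction to compare the cleavable-to-scrambled ratio at 25% with that at 0%. A similar doubling at 0% would point to a general benefit of degradability. A clearly smaller ratio would mean that the benefit depends on RGDS. With three donors, we will report the confidence interval and check that each responds in the same direction.

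Starting stiffness is thus an unlikely explanation, and the design already tests softening alone. Provided the advantage exceeds that in the 0% pair, the reading holds: temporary RGDS in a degradable gel supports greater COL2A1 expression and glycosaminoglycan accumulation per cell than permanent RGDS in a stable one, with 25% the best loading tested.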